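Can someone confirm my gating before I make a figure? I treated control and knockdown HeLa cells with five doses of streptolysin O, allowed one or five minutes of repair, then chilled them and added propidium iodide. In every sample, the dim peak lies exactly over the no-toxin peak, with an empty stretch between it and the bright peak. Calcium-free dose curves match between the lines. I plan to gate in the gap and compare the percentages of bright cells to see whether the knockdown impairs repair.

Go ahead and gate in the gap. That choice causes trouble when cells reseal incompletely and admit a small amount of dye, because they then form a shifted dim peak or an intermediate group that gets counted as repaired. Such data need a gate at the top edge of the no-toxin population.

Your dim cells are indistinguishable from unwounded ones, and nothing lies between the peaks, even after just one minute and across the dose range. Repair therefore reads as all-or-none, and a tighter gate would select practically the same cells.

Use one gate position throughout, and plot the bright percentage against dose for each recovery time, showing your independent replicates. To remove background death, calculate 100 × (P − P₀)/(100 − P₀), with P the bright percentage after toxin and P₀ that in the matching untreated tube. Your calcium-free curves already argue against unequal wounding.

Experience with this assay differs from lab to lab, so confirm any difference by imaging adherent cultures, and include a histogram overlay in the figure.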